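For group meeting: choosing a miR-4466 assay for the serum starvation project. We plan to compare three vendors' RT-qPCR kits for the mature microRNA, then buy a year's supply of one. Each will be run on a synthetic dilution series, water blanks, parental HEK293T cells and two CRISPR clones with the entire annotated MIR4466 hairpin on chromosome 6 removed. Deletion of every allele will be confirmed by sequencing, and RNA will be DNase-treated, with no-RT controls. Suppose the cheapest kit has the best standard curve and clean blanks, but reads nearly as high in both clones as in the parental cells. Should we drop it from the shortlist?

What could give a signal after the hairpin is gone? Sequencing rules out a surviving allele. DNase and no-RT controls address genomic DNA. Clean blanks argue against primer dimers and reagent contamination. Leftover microRNA should be diluted away during clonal expansion. So the kit is probably reading an RNA that the clones still make.

Does that make it a bad kit? Only if the deletion really removes the sequence from the cell. That assumes the annotated hairpin is its main source. How safe is that here? Mature miR-4466 is short and extremely rich in G and C. Many microRNAs with such high numbers were annotated from short reads, with little proof of origin. Ribosomal RNA and other abundant transcripts have GC-rich stretches and shed small fragments. An identical or nearly identical fragment could come from elsewhere, while the chromosome 6 locus contributes almost nothing. I consider that a serious possibility, though I can't name the source with confidence, and labs have reached conflicting results on whether such microRNAs arise outside their annotated loci.

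What would follow? An accurate kit could read almost the same in clones and parents. A cross-reacting kit would too. The synthetic curve cannot separate them, because it contains no competing RNA. Would the other kits settle it? One that detects a solid parental signal and loses it in both clones would count strongly against the cheap kit. If all three stay high, I would suspect the annotation first.

So I would not drop it on this result alone. Before buying a year's supply, sequence small RNA from the parents and clones, and search the raw reads for the mature sequence and close variants. If the sequence disappears while the kit still reads high, drop the kit. If it persists, the knockout was not a true negative, and the project needs to reconsider what it calls miR-4466.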